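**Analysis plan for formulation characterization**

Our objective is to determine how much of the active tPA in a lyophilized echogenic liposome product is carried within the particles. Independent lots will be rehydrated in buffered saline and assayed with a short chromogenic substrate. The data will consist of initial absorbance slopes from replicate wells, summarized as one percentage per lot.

Enclosed tPA in such particles can cleave small substrates while staying hidden from proteins, so an intact-versus-lysed calculation can undercount it. We will instead report **100 × (intact rate with excess PAI-1)/(intact rate without it)**. Inhibitor-resistant activity will count as signal, provided that it persists with more PAI-1 and collapses when Triton X-100 is added first.

Since experience differs among laboratories, we will also measure the lysed rate, corrected for Triton's effect on free tPA. If that clearly exceeds the intact rate, we will report 100 × [1 − (intact rate lost to PAI-1)/(corrected lysed rate)].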